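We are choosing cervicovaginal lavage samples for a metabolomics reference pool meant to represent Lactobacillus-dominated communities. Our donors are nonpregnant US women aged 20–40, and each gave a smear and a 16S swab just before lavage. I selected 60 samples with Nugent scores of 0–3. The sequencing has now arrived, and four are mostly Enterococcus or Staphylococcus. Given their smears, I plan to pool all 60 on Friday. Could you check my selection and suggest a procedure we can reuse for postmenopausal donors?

Vaginal communities dominated by Enterococcus or Staphylococcus most often receive Nugent scores of 0–3. Your four profiles are thus compatible with their smears, and you should leave those lavages out of the pool.

The scoring rules make it seem that a low score guarantees plentiful lactobacilli, because their absence earns four points. Yet cocci go unscored, and just a few Lactobacillus-like rods per field can bring the total to 2. Readers may also take other Gram-positive cells for lactobacilli. The actual cause remains untested.

I would use this procedure.

1. Reconcile your taxon labels with VALENCIA's reference centroids. Fixed references keep assignments comparable across batches, which fresh clustering would not.

2. Compute θ = Σpq / (Σp² + Σq² − Σpq) across taxa, with p for the sample's proportions and q for the centroid's. Assign the best match, and examine low or closely tied values by hand. The dominant taxon will serve as a temporary label if necessary.

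3. Label IV-C samples individually as C0 for mixed communities with some Prevotella, C1 for Streptococcus, C2 for Enterococcus, C3 for Bifidobacterium or C4 for Staphylococcus.

4. Expect low scores most often in C2 and C4, with some higher slides, and varied scores across IV-C. Admit only Lactobacillus-dominated types to your pool.

5. Compare subtypes with blinded scores across all your donors, including those you rejected, and count both women and specimens. Review surprising slides, tallying rods apart from cocci, before ordering new sequencing. Check category cutoffs on any imported scores.

6. Do not let an acidic pH readmit a sample. Roughly two in five C2 and C4 samples can be expected at 4.5 or below.

These expectations rest on sparse evidence from nonpregnant US women of reproductive age and do not establish health. For postmenopausal donors, collect paired profiles and smears and build a separate table before relying on them.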